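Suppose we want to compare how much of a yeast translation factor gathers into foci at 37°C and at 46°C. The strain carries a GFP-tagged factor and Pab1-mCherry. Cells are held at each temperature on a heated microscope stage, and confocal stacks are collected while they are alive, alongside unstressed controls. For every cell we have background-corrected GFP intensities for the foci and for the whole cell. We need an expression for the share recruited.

A native pellet retains only associations that survive lysis. If a share R is recruited and a fraction s of that survives, the share pelleted above background is roughly R × s. After mild heat, s can be small for one protein while Pab1 still pellets, so instability mimics poor recruitment. Crosslinking before lysis aims to raise s.

Our intensities come from living cells, so s never enters and crosslinking is unnecessary. Calculate the share in visible foci directly as R = intensity in foci ÷ whole-cell intensity, and compare each temperature with the unstressed control.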